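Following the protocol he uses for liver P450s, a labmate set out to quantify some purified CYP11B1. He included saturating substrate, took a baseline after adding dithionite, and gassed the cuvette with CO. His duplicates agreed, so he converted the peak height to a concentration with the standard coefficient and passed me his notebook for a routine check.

Swap the substrate for 5 mM Cymal-5 and run the assay again. His protocol suits P450s that reduce fully, but dithionite leaves part of substrate-bound CYP11B1 oxidized. Only ferrous heme takes up CO, so duplicates can agree while both are low. Cymal-5 allows complete conversion of the wild-type protein, and he should not assume another detergent will do the same.

He should also blank against enzyme-free buffer containing the same additions, since his baseline concealed the oxidized fraction. After dithionite and CO, he wants a maximal band near 448 nm, with no peak surviving at 392 nm or emerging at 420 nm. Only then should he subtract the dithionite-only trace, divide ΔA450 − ΔA490 by 0.091, and multiply by his dilution to obtain µM in a 1 cm cuvette.

For a cross-check needing no reductant, he can add 400 µM 11-deoxycorticosterone to another sample and take A393 / 0.096, again multiplied by the dilution. Provided the protein is pure and fully high spin, this is the better estimate whenever CO conversion falls short.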